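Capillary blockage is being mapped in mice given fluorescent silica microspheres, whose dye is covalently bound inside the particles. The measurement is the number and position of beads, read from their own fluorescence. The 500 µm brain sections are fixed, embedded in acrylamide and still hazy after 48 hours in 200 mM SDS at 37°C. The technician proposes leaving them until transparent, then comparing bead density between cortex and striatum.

Continue clearing until the sections are transparent, and count the beads as planned.

**1. When would extra days in SDS be a mistake?**

They would be risky if detection depended on antibodies. At this thickness, concentration and temperature, immunostaining generally does best with one or two days of clearing. By three days it extends less far into the section, probably because the detergent has damaged epitopes, even though the surface may look fine. Not every laboratory finds this, so an immunostaining project should compare depth profiles for each antibody at several clearing times and choose from those.

**2. Which fact decides the present case?**

The signal comes from dye bound inside silica particles that are already in place. No antibody must diffuse inward, and no epitope must survive for a bead to be seen. The relevant obstacle is light scattering, which further lipid removal reduces. Transparency is therefore a sensible endpoint, and stopping early to protect epitopes would only make deep beads harder to resolve.

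**3. How should the technician finish the measurement?**

She should keep the sections in SDS at 37°C and inspect them daily over a printed grid, stopping when both regions are clear. Next, she should wash them for a day in PBS containing 0.2% Triton X-100, equilibrate them in index-matching medium and mount them without compression.

She should then acquire stacks through the full thickness, avoiding saturation and spacing the planes closely enough to capture every bead. Detecting beads as three-dimensional objects prevents counting one twice in adjacent planes. A routine visual check of shallow and deep detections will show whether the threshold is suitable.

Finally, she should outline each region and calculate density as bead count divided by regional volume, corrected for any change in tissue size. Cortex and striatum are compared within each mouse, with animals serving as the replicates.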